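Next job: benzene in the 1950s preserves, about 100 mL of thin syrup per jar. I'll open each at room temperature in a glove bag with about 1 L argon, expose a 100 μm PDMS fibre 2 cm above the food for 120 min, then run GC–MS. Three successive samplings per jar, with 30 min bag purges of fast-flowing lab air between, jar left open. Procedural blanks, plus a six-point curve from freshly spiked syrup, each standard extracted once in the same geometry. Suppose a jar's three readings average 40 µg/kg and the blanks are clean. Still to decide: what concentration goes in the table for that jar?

I need to know whether the second and third samplings see the same syrup as the first. Something involatile, such as bisphenol A from a lid lining, would stay put, but benzene will not. Its air-to-water partition ratio is roughly 0.2, so 1 L of gas over 100 mL of syrup would hold about two thirds of it at equilibrium. The fibre takes very little, but each purge discards the gas and then keeps stripping the open jar.

Unstirred syrup may fall well short of equilibrium in two hours, so the loss per cycle could be smaller. Even then, the surface layer feeding the headspace becomes depleted. I expect the readings to fall in sequence, and clean blanks cannot reveal that loss. My standards are fresh and extracted only once, so only the first sampling matches the calibration.

How much does it matter? As rough illustrations, if each reading is 70% of the previous one, a mean of 40 comes from about 55, 38 and 27 µg/kg. If each is a third of the previous one, it comes from about 83, 28 and 9. The average could easily be low by a quarter to a half.

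I won't put 40 µg/kg in the table. I'll report that jar's first reading against the curve, labelled as a single determination. It is probably around 55 to 85 µg/kg, but I must take it from the actual run, since the mean cannot recover it. For true replicates, I'll divide syrup from newly opened, chilled jars straight into sealed vials with benzene-d6 and extract each once.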